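A hasty observer sees young flies climbing badly and concludes that an adult-onset gene knockdown destroys neurons rapidly. But at 25°C, the drug-stabilised repressor meant to hold the knockdown off during development works only partly. The flies emerge already damaged.

Normal DNA repair after knockdown of the protein SIRT1 can mislead too. Although little remains in the whole cell, a substantial amount can still reach a DNA break, possibly because one site needs few molecules. In both cases, a reduction has been read as an absence.

**Exercise**

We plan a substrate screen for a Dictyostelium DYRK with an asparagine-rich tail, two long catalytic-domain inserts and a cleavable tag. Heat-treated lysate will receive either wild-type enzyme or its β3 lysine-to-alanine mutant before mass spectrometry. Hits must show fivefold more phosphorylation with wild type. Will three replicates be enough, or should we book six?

**Solution**

Any replicate calculation here assumes that the disabled comparator contributes almost nothing. Incomplete suppression raises the baseline and shrinks the difference being sought. The substitution stands where the repressor and knockdown stood, and the inserts give reason to doubt its completeness. A half-active control would limit expected contrast to about twofold, so real substrates would miss the cutoff however many replicates were run.

Half activity is possible for the lysine mutant of a divergent DYRK, though unproven for this one. Such a mutant can even be strongly dominant negative while nearly inactive ones leave cells unaffected. Before booking, assay lysine, activation-loop and catalytic-aspartate mutants together, using equal enzyme and linear conditions. Calculate percentage activity as 100 × (mutant − mock purification) / (wild type − mock purification). Pick a well-behaved mutant near zero, and set replication from a pilot with that control.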